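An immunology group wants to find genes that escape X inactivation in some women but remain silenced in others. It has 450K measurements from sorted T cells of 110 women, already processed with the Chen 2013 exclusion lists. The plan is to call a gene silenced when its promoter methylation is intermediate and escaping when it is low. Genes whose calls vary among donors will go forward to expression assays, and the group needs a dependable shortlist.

Start with the source of the signal. If the active and inactive X have methylation levels a and i, then approximately

β = (1 − w)a + wi,

where w is the inactive copy's share of the signal, normally one half. A silenced promoter has a near 0 and i high, giving an intermediate β.

A variant that destroys the CpG can lower the apparent i, and one that weakens probe binding can shift w when inactivation is skewed. Either can make carriers look as though they escape. The shortlist thus depends on removing variant-affected X probes.

A filter can only remove the probes it names. Chen's polymorphic list names none on the X, however many it removes elsewhere, so these data still contain them.

Before calling escape, intersect each list with the manifest and count by chromosome. Apply a recent annotation with demonstrated X coverage, expecting around 150–180 X probes at allele frequencies above 1%. Retain the cross-reactive filter, consider dropping cancer-testis promoters, which are typically methylated regardless of inactivation, and recalculate promoter averages. No list establishes which probes are truly affected, so inspect the raw intensities of shortlisted sites.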